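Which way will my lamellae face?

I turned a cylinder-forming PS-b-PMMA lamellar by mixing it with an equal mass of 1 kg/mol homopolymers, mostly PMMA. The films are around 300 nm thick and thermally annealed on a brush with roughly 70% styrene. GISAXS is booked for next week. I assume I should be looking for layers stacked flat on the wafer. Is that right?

Best answer: Look for mostly vertical lamellae, possibly spanning the entire thickness. The familiar requirement of 55–60% styrene applies to neat copolymer. Your tiny chains probably seek the substrate, and standing lamellae give both kinds access, whereas flat ones shut out the plentiful PMMA homopolymer. Cylinders reverse too, lying down on your brush when similarly blended.

Check for in-plane peaks at integer multiples of the primary position, with no ring. Then cleave a sample and image down to the wafer, since this expectation rests on narrow evidence and some compositions give mixed orientations.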